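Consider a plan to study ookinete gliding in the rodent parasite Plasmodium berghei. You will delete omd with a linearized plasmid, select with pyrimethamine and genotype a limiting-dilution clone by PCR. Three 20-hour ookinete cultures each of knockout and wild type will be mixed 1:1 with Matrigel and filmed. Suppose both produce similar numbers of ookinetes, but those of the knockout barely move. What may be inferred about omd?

Let's follow the parasite. It passes through electroporation, drug selection and a single-cell bottleneck, so it could carry an unrelated defect. However, the familiar casualty of blood passage is gametocyte production, and our clone makes gametes, fertilises and forms ookinetes in normal numbers. We would need a chance lesion that spares all of that yet cripples gliding, which is much less likely than an effect of the deletion.

It then spends 20 hours in culture before meeting cool Matrigel. Could it be immature or chilled when filmed? Ookinetes are normally motile by then, and wild type undergoes the same transfer and still glides. With both filmed at about 19–21°C, handling is a poor explanation, and the films will let us see whether the knockout has a mature shape.

We can infer that omd is needed for normal ookinete gliding in Matrigel but is dispensable for producing ookinetes in normal numbers. Complementation or an independently derived knockout would confirm that attribution. We cannot yet say whether OMD acts through the motor, adhesin secretion, attachment or cell shape, and reduced midgut invasion remains a prediction to test.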